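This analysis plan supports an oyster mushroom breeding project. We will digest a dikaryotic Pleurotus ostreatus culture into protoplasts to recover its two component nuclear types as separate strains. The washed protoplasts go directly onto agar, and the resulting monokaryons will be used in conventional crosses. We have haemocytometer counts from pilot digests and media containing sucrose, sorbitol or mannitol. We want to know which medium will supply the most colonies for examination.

Most people would plate the protoplasts on each sugar and keep whichever regenerates best, and that is the right approach here.

It becomes misleading when the winner is carried into the buffer and PEG solution used to deliver DNA. Good regrowth does not predict good transformation. Ilyonectria, for example, can recover well on sucrose yet barely transform in it, while 200 g/L mannitol with 40% PEG4000 works. Establishing such a protocol requires crossing sugars with PEG levels and counting transformants. Our protoplasts go straight from washing to agar, with no DNA delivery, so regeneration is itself the outcome we need.

We will proceed as follows.

1. We will prepare three independent digests from cultures of equal age and count the protoplasts in each. The digest will be the unit of replication.
2. We will spread equal numbers on the same base agar containing each sugar at 0.6 M, using two dilutions to obtain countable plates.
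3. We will also plate each digest without osmotic support. Protoplasts burst under those conditions, so the colonies estimate contamination by hyphal fragments.
4. We will incubate all plates together and count until new colonies stop appearing, since monokaryons may emerge slowly.
5. We will calculate percent regeneration as 100 × (colonies with osmoticum − colonies without) / protoplasts plated.
6. We will compare media within each digest and adopt the one with the highest mean. If the differences are small relative to the variation among digests, we will use the cheapest.
7. We will subculture well-separated colonies, retain those lacking clamp connections, and pair them to identify the two compatible nuclear types.

The report will give each digest's regeneration percentages and the number of monokaryons recovered. No further buffer screen is needed for this decision.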